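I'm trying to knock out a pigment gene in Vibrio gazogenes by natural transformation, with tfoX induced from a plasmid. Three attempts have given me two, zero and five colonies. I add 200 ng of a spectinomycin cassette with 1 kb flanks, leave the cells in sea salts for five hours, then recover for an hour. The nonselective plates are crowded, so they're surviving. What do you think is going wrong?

My best bet is that 1 kb flanks are too short for a weakly competent strain. Extend them to about 3 kb each, which often raises Vibrio yields substantially, and use 0.5 to 1 µg of DNA.

First, though, check any colonies you kept by junction PCR, especially pale ones. You only need one knockout, and you may already have it. Normally pigmented colonies could be spontaneous spectinomycin mutants.

Next time, induce during overnight growth, dilute about 1:100 into sea salts containing inducer, and leave the cells standing with DNA at 30 °C, trying both five hours and overnight. Recover for three hours in rich medium with salt, since one may be too short to express resistance, then pellet and plate everything. Compare the old and new donors alongside a no-DNA control.

If long flanks don't help, suspect poor competence, since crowded plates only show survival. Check the plasmid in a transformable strain such as V. natriegens, then add qstR downstream of tfoX in the same operon and compare with tfoX alone. Several DNA uptake and integration genes need both regulators, and your strain may make too little QstR. This won't help every strain, but is most promising if your rare colonies are true transformants. Secreted nuclease is the other candidate, so run some donor on a gel after incubation with cells. If it disappears, wash the cells and add DNA in two doses.

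After two more unsuccessful rounds, I'd conjugate in a suicide vector for allelic exchange. Your existing flanks are long enough for that.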